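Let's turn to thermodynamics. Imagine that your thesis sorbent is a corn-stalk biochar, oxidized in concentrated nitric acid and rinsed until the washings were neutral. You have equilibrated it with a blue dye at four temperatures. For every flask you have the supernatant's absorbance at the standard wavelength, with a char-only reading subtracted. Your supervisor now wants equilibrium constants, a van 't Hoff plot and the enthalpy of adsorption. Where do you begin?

You begin at the spectrophotometer, because every one of those constants assumes that the leftover dye kept its spectrum. Nitric-oxidized char can go on releasing brown fragments after repeated rinsing. They seem to grab dye in solution, and its band can slide about 35 nanometers to the red. Your reading drops, you call that adsorption, and the error goes straight into your enthalpy. Didn't the blank handle it? No, that flask had no dye to shift.

The evidence is limited, and not every dye seems affected, so test yours. At each temperature, shake char in plain buffer at your usual dose and time, and spin it down. Scan that liquid, your sample and dye alone. After subtraction, do the peak position and shape agree within replicate scatter? Does known dye added to the solid-free liquid read like your standards?

If so, calculate uptake and draw your plot. If not, report what changed and give no percentage or enthalpy. Don't chase the new peak, because bound dye may absorb differently. Get concentrations from a separately validated method first.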